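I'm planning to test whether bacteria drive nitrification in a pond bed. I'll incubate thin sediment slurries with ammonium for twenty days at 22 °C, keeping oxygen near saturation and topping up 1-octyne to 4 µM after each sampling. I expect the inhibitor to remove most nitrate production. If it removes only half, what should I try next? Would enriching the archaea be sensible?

Most people would first worry about anoxic bottles, but your oxygen control covers that. I would look at the assumption that inhibiting a contributor amounts to removing it. A partial block leaves output that invites a search for a second contributor. Fly geneticists meet this with a supposed null of the receptor Draper: neurons are still mostly pruned, implying another receptor, but the mutant retains some protein and a true null disrupts pruning consistently.

Your archaea could be that second receptor, and you might spend months enriching organisms that made little of the nitrate.

Standard octyne, even topped up, can leave stream sediment bacteria with half their activity. Whether that happens in your pond needs testing, so do that first. Freeze sediment at the start and end of uninhibited, octyne, acetylene and no-ammonium treatments, ideally with several octyne doses, and count each group's amoA genes by qPCR. If bacterial copies climb with nitrate under octyne, fit the treatments jointly to estimate how much bacterial activity persists, and only then decide how much is left for archaea to explain.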